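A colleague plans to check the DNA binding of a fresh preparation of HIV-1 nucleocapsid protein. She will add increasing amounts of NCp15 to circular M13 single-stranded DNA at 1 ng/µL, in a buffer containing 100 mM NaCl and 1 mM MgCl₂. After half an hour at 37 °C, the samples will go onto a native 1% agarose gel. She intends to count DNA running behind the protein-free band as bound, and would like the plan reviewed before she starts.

Her scoring rule suits this experiment. Long, dilute single-stranded circles in magnesium do call for a look at which form of nucleocapsid protein is in the tube. Mature NCp7 compacts such circles and sends them ahead of free DNA, as does the intermediate NCp9 at low ratios. With either of those, counting only slower material would miss the shift.

She is using NCp15, however. This precursor coats the DNA, adding mass without enough compaction to offset it, so its complexes lag behind the free circles just as she expects.

She should incubate the protein-free sample exactly like the others and run it on the same gel. After staining, she can use that lane to mark the free position, then record how much DNA has moved behind it, and how far, at each protein concentration. Any material held in the wells is worth noting separately, since it may contain aggregates. The plan should go ahead as written, with retardation as the measure of binding.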